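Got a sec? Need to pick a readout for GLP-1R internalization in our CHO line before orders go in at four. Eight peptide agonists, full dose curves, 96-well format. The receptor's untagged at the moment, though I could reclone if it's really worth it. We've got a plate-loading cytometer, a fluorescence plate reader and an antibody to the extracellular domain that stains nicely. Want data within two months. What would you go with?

I'd measure loss of surface receptor by flow, using your antibody on the untagged line. It fits your deadline without recloning.

- Run ten concentrations in duplicate, from 1 µM down in fourfold steps, with vehicle and a GLP-1(7-36) amide or exendin-4 reference on each plate.
- Stimulate for 30 minutes at 37°C in serum-free medium with 0.1% BSA, which limits peptide sticking.
- Wash ice-cold, detach with EDTA and stain on ice for 45 minutes, adding a viability dye.
- Subtract parental CHO background, express median fluorescence relative to vehicle, and fit EC50 and maximum loss across three independent runs.

The main risk is that bound agonist blocks the antibody, mimicking internalization. In week one, incubate cells with each peptide's top dose on ice, where trafficking stops, then stain. If the signal falls, try a brief cold acid wash or a noncompeting clone.

If competition persists, reclone with an N-terminal SNAP or FLAG tag, using a stable pool to save time. SNAP also allows real-time kinetics if your reader does time-resolved FRET. A cell ELISA is the fallback if detachment proves troublesome.

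Today, order the reference agonist, viability dye, low-binding plates, enzyme-free dissociation buffer and enough antibody from one lot, plus a fluorescent secondary if needed.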